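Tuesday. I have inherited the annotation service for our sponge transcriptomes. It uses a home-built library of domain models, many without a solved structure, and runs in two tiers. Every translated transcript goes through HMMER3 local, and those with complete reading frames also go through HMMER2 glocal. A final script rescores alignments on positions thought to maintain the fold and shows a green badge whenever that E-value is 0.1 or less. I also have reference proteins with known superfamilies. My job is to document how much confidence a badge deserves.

Two different programs feed that single badge threshold. I might have expected glocal false hits to benefit most from rescoring, since they shed penalties for forced loop alignments. In fact, reported false hits from HMMER3 tend to look stronger. At 0.1, I should expect roughly four fifths of them to pass, against half for HMMER2. Each tier needs its own cutoff.

1. I will mark fold-critical positions with DSSP where structures exist. Elsewhere I will combine conservation, predicted secondary structure, complexity and globularity, weighting each by its best true-positive rate minus false-positive rate on known structures. Models without such positions fall outside this procedure.
2. I will map each reference superfamily to all its models, then search its sequences against the whole library with both programs. Hits to other models are negatives.
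3. I will split each score into fold-critical and remnant sums, converting both to E-values with the model's calibration and our database size.
4. The decisive step is computing, separately for each program, FPR(t) = reported negatives with fold-critical E ≤ t / all reported negatives. I will choose each cutoff for 1%, expecting HMMER3's to be around a thousand times smaller. I will repeat this for the fold-critical to remnant E-value ratio, where small values indicate core support.
5. For transcripts searched twice, I will pair same-model hits overlapping by at least 90% before filtering, then average (1 − FPR) × model coverage across both programs, scoring a missing hit as zero.
6. I will check errors and sensitivity on held-out superfamilies and inspect strong negatives for real structural resemblance.

My expectations rest on limited evidence and may not fit our library, so our own curves will decide. The documentation must include counts and explain that FPR concerns reported negatives, which does not tell users what fraction of badges are wrong. Changing versions, models, filters or reporting thresholds will mean recalibrating.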